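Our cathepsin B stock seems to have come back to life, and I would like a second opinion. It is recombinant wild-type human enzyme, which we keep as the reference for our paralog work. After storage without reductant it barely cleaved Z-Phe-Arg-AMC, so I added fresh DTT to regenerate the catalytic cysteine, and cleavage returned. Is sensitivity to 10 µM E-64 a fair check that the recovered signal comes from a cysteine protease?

Accepting the fluorescence alone could credit cathepsin B with a contaminant's work, so run your E-64 check. Demanding inhibition can mislead when cysteine is engineered into a naturally inactive paralog whose other substitutions remain. Your enzyme is wild type and should be fully sensitive.

With DTT present, preincubate matched samples for fifteen minutes with 10 µM E-64 or vehicle, then add substrate. Divide the inhibited initial slope by the vehicle slope, both blank-subtracted. Expect almost nothing to remain. If much does, suspect bad inhibitor or another protease.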